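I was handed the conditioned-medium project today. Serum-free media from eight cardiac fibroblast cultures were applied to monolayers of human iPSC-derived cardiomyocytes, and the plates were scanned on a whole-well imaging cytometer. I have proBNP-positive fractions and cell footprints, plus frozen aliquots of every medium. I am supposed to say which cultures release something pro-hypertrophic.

These myocytes can raise NPPA or NPPB mRNA two- to fivefold without detectable changes in proBNP staining or footprint. I therefore need qPCR after 24 hours with all eight media, including those that scanned blank. I'll normalize both genes to ACTB and 18S and compare with unconditioned medium across four differentiations, using endothelin-1 and 10 nM bryostatin-1 as strong and moderate controls. A medium counts as negative only if both controls respond and both genes' upper confidence limits stay below a cutoff set from the unconditioned wells' variability.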